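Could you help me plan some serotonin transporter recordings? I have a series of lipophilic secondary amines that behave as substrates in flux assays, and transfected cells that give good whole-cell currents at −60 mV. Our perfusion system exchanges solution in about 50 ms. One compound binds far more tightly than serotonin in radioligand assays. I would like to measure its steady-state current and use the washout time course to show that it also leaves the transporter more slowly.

Build the experiment around a pH 5.5 bath from the first cell, leaving the pipette at 7.2. At pH 7.4, enough uncharged amine crosses the membrane to inhibit from inside and depress your maxima. During washout it escapes and drives fresh current, imitating slow release.

First, obtain Km from 5-second applications, normalized to 10 µM serotonin in the same acidic bath and cell.

Next, apply five to ten times Km and jump directly into 100 µM cocaine, also at pH 5.5. This matters because acid only reduces loading, and a potent compound can still leak back and rebind. Cocaine catches each transporter as it returns outward.

Finally, fit single exponentials for compound and serotonin, with and without cocaine. The gap may close completely in blocker, identifying rebinding. Equal rates mean only that release is no slower than the transporter's return. A remaining gap supports slow release or a slow conformational change. Tight binding cannot settle this question.

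Experience differs between laboratories, so verify that serotonin tolerates the acid and see whether tenfold more compound still prolongs decay in cocaine.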